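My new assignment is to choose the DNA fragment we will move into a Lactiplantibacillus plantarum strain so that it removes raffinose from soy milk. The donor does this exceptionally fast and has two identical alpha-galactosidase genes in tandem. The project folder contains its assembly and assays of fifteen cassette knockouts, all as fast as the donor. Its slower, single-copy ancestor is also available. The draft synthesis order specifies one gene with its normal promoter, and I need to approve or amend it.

That order rests on the idea that either copy does the job alone. The knockouts support this only if they include both kinds. Recovery can heavily favour one of two identical copies, so I might be ordering the dispensable one and leaving behind whatever makes the donor fast.

First I will examine what lies upstream of each gene. If the junction puts the second behind a busy, similarly oriented gene without a terminator, the draft may omit the real source of expression. I will also compare donor and ancestor transcript levels. About twofold fits copy number, whereas a much bigger gap needs another explanation.

The deciding job is locating all fifteen cassettes. One primer sits past the insertion site. Its partner sits outside the duplication to report on the first gene, or across the junction to report on the second. Product sizes will identify the interrupted copy and let me check that the duplication survived.

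Next I will trace which clones came from separate transformations and bring that number to about twelve, since siblings add no evidence. Zero hits in n independent clones caps a copy's share, q, at 1 − 0.05^(1/n) with 95% confidence, or 22% for twelve. Finding it with the same confidence takes ln(0.05)/ln(1 − q) clones. That means 59 at 5%, and no number suffices at zero.

With both mutants, I can compare raffinose use directly. With only one, I will try anchoring a homology arm in sequence unique to the other position. That fix is unproven, so its products need mapping too, and failure would not mean the knockout is lethal.

Alongside this I will measure reporters with no promoter, the normal promoter, and the junction plus that promoter, checking growth in case burden skews the signals. If the junction is clearly stronger, I will add it to the order and test both versions in the recipient. Until the second copy is disrupted, I can describe it only as the likely cause.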